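Delivering something is itself a treatment. That's what I take from my reading on nanodisks, tiny particles of lipid and protein that ferry signals to cultured mouse blood stem cells. Unloaded particles can boost growth too, though no one knows how, so a buffer control makes the signal look stronger than it is. Any package might do likewise.

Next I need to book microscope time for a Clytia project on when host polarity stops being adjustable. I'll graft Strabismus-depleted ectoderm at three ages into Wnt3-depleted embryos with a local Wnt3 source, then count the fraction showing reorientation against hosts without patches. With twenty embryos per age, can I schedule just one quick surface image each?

My package is the graft, and patch-free hosts are my buffer wells. A graft that hasn't settled in can become an aboral pole regardless of knockdown, probably through mechanical or adhesive effects. If healing varies with age, I could mistake that for a window of responsiveness to Strabismus loss.

Unlike a dose of disks, though, integration varies from embryo to embryo, so subtracting an average control won't be enough. I have to inspect each one.

I'll book time for deep actin stacks of uncompressed embryos, including control grafts at every age. A first pass will flag protruding grafts, rosettes and elongated border cells, tallied by age and treatment. Only then will I read polarity around flush grafts, looking for aboral reversal with the oral side and flanks spared. At all three ages I'll graft far from the Wnt3 source, so that its masking effect doesn't pass for lost responsiveness.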